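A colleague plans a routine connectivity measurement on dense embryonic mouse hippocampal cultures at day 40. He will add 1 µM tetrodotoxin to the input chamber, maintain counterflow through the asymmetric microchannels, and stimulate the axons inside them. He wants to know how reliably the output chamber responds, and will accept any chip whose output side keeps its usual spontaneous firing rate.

**Review:** Chips could pass this criterion and still give misleading results. Upstream tetrodotoxin eliminates most evoked output responses despite counterflow, likely through block of the stimulated axons, yet leaves the spontaneous rate intact. Under the glutamate antagonists CPP and CNQX, input-side responses disappear and output responses persist. The treatments are not compared on equal terms, since ages and scoring differ, but the antagonists are the sounder default. He should keep the counterflow, replace tetrodotoxin with 50 µM CPP plus CNQX, and count evoked spikes in both chambers.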